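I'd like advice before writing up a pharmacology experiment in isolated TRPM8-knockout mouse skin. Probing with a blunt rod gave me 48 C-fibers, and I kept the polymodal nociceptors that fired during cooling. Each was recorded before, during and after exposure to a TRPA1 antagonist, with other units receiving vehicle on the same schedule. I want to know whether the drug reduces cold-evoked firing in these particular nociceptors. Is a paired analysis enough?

Yes, analyze it as planned. Probing a few dozen units can overlook a scarce, highly cold-sensitive class, which matters if you are judging how much cold detection a whole nerve retains. You are asking what a drug does to ordinary nociceptors already on your electrode, and each serves as its own control. Unrecorded fibers cannot alter that comparison. Calculate each unit's change in spikes per stimulus, compare those changes with vehicle while allowing for clustering by animal, and check recovery after washout. No further search is needed.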